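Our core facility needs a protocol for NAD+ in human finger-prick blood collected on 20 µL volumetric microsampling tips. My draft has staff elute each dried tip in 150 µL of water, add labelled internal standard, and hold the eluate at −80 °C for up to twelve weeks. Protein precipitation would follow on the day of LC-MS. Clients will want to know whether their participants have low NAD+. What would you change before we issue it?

Move the precipitation ahead of the freezer. Water eluates of untreated or detergent-coated blood cards gain measured NAD+ at −20 °C, reaching roughly 1.5 to almost 3 times the initial value in a couple of months, probably through enzymes that survive drying. Your tips and colder freezer may or may not behave that way, and an inflated value could hide a low participant.

1. Mix 300 µL of acetonitrile into each 150 µL eluate before freezing. With cards this prevents the rise, whereas adding it after storage does not correct it.
2. Elute tips from a few donors and measure a portion immediately. Keep the remainder at −80 °C for twelve weeks, with and without acetonitrile.
3. Pass a condition only if it gives 85–115% of the immediate value, enforcing the upper limit as strictly as the lower.
4. Measure paired fresh blood to find the tips' recovery.
5. Validate NMN separately if you offer it, since acetonitrile does not protect it in card eluates.

Issue the protocol with same-day analysis now, and allow storage once a condition passes.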